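Landmark scoring is meant to show how accurately software aligns brain sections to an atlas. An expert marks matching points, and the distance left between them is called the software's error. Yet it includes the expert's own misplacements, which can dominate. A figure with two sources exaggerates whichever one it is attributed to.

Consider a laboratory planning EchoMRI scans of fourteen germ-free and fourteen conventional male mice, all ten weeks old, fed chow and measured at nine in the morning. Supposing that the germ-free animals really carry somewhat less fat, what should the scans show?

This figure also has room for a second source, although the resemblance is one of bookkeeping only. Real fat corresponds to the software's error, and gut contents to the expert's. The germ-free caecum, an intestinal pouch, is about six times its usual weight, and the scanner registers it inconsistently as fat. Expect the true gap to shrink or even vanish.

The error varies too much for a standard discount, and adjusting body weight doesn't touch it. Rescanning without the caecum pushes conventional readings upward. The laboratory should therefore rest its comparison on dissected fat. Have one worker remove the telltale caecum, and another, unaware of group, weigh the interscapular brown, inguinal and visceral depots, following the same anatomical boundaries every time.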